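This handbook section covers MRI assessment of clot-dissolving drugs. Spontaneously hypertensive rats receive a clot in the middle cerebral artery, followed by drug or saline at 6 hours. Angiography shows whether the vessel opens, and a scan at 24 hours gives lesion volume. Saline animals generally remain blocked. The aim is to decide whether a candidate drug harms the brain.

Most people would compare drug with saline and call any excess toxicity. However, late reopening can itself push infarcts beyond permanent occlusion.

1. Add mechanically occluded drug and vehicle groups, both reopened at 6 hours. Comparing them isolates the drug's effect.

2. Add a matching permanent group to measure reflow's contribution. With snares in this strain, allow for about 1.5 times the permanent volume, even though release at 2 to 4 hours merely equals it.

3. Pilot that contrast first, confirming reflow, because results differ among laboratories and may not transfer to clots.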